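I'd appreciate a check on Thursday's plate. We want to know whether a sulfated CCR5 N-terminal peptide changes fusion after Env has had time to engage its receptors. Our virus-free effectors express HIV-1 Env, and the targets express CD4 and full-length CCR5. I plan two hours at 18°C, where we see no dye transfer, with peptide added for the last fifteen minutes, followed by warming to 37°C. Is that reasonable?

Yes, go ahead. Late addition and an 18°C hold cause trouble when peptide must replace a missing CCR5 N-terminus, because slow engagement of that receptor appears to need both peptide and more warmth. Your CCR5 is full-length, so it engages using its own N-terminus, and adding peptide afterward asks exactly your question.

Keep your schedule, allow two hours at 37°C and image. Divide fused cells by fused cells plus unfused targets touching an effector, then compare peptide wells with wells given vehicle at the same moment.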